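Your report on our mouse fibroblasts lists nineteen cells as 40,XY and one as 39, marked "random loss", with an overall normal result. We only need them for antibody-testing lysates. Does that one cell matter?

No, that cell doesn't matter, and you can go ahead with your lysates. The normal mouse count is 40, and an occasional spread loses a chromosome when the cell bursts on the slide. "Random loss" means there was no sign of an abnormal clone, which would normally require the same chromosome to be missing in at least three cells. Even a real loss in one cell out of twenty would make no practical difference to an antibody test, so there is no need to repeat the karyotype.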